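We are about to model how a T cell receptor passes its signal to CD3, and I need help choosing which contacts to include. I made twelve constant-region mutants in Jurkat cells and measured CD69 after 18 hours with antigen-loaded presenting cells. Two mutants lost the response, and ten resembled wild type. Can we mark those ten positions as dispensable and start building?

Retest those ten at about 4 hours before building anything. CD69 levels off during long incubations, giving impaired receptors time to draw even, so a mutant with around a tenth of normal sensitivity could pass as wild type. Your model would then omit a real contact.

Titrate antigen on each mutant alongside wild type, with anti-CD3 controls of equal duration. Four hours is only a starting estimate, so verify that the wild-type signal is still increasing then. Keep as candidates any positions whose mutants need more antigen despite normal expression, binding and anti-CD3 responses.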